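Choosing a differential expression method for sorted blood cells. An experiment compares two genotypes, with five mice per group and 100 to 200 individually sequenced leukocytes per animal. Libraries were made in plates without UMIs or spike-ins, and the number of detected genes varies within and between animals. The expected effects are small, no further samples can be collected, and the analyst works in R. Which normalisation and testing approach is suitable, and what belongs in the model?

I would sum the raw counts for each mouse within each cell type, normalise with TMM and test with edgeR's quasi-likelihood method. The mouse is the experimental unit, so this is a comparison of five against five. Summing also smooths amplification noise and uneven detection, and needs neither UMIs nor spike-ins. Tests that treat cells as independent replicates would give misleadingly small p-values.

First remove failed wells and assign cell types, using scran normalisation for clustering. Aggregate with aggregateAcrossCells, aiming for at least 10 to 20 cells per mouse and type. Then run filterByExpr, calcNormFactors, estimateDisp, glmQLFit with robust = TRUE, and glmQLFTest. Inspect an MDS plot for outlying animals and batch effects before testing.

The model should contain genotype, plus sex or processing batch if these vary and are represented in both genotypes. Ten samples support only one or two such covariates. Mouse needs no term because each contributes one observation per analysis. Plot detected genes per cell by mouse and plate, and if quality differs appreciably, add mean detection rate in a sensitivity analysis. If the genotypes were processed in separate batches, no model can separate the two effects.

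Also score each well by its mean log-normalised expression of Hba-a1, Hba-a2, Hbb-bs and Hbb-bt. Even after lysis, many wells can lose reads to globin, probably from co-sorted red cells. Keep those with a clear leukocyte identity and adequate non-globin depth. If scores differ between mice, try each mouse's mean as a covariate and check that effects persist in globin-free wells.

When some mice are much noisier than others, limma's voomWithQualityWeights is a better choice because it downweights them without discarding irreplaceable samples. If the question concerns the fraction of cells expressing a gene, use MAST on log2(TPM + 1), with genotype, scaled detection rate and batch as fixed effects and a random intercept for mouse. Add the globin score if it varies, as categories if it forms separate peaks. Detection rate absorbs much of the technical variation between cells, although it can also remove real differences in size or activation.

With small effects, few genes may pass a 5% false discovery rate, so plan a gene set test such as camera to detect coordinated shifts. Fix the primary method beforehand, report effect sizes, and plot leading hits by cell and mouse, since one heavily amplified cell can dominate a sum.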